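Anyone sizing purified lentiviral gene delivery vector by light scattering would naturally assume that each particle is one virus. In ordinary buffer, however, the viruses can cluster, probably through their surface sugars, and the instrument reports each cluster as one oversized particle. Whenever a method cannot see inside a group, it finds too few units and credits each with too much.

Our sequencing users meet a similar problem.

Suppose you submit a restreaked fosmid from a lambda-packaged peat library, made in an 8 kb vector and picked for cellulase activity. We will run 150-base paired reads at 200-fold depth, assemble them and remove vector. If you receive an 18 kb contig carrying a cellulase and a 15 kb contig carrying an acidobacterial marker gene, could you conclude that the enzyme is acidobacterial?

That conclusion counts one clone as one piece of source DNA. If pieces have joined unseen, each one's contents get credited to the other. Here the clone corresponds to the scattering particle and the inserts to the viruses, so your enzyme could acquire the wrong owner. Unlike a viral cluster, ligated DNA cannot be coaxed apart by changing the buffer, so you must read its structure.

Ligation can make one circle running vector, insert, vector, insert. Short reads collapse the two backbones, and our vector removal hides them. Your normal-looking 33 kb is no protection, since even with two backbones the circle is 49 kb, within lambda's limit of about 52.

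Request long reads, assembled with vector retained, and require reads crossing each whole backbone into unique sequence on both sides. If vector separates the contigs, classify them independently. Until then, report the cellulase's linkage to the marker as unknown.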